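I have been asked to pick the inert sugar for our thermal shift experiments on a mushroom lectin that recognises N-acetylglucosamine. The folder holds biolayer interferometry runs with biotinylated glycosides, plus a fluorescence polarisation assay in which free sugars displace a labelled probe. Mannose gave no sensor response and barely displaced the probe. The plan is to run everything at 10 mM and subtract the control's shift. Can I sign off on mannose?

My two negatives look independent, but what could each detect? The sensor sugars are attached through the anomeric carbon, so they cannot enter a pocket that buries that position. Polarisation reports only on sites holding the probe. A separate pocket for free mannose would escape both, even if it bound as tightly as the main site does. Nobody knows how common that is, so I need to measure binding in solution.

I will use isothermal titration calorimetry on mannose, N-acetylglucosamine and two other candidates. I'll start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer, subtract sugar-into-buffer heats, and adjust concentrations to finish severalfold above the dissociation constant, Kd. Flat runs need repeating at another temperature, since binding can produce little heat.

Then I'll choose by occupancy, [sugar]/(Kd + [sugar]). At 10 mM, a Kd of 1 mM would fill about 90% of the sites, and subtracting that control would probably understate specific stabilisation. Mannose stays unapproved until I know its occupancy.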